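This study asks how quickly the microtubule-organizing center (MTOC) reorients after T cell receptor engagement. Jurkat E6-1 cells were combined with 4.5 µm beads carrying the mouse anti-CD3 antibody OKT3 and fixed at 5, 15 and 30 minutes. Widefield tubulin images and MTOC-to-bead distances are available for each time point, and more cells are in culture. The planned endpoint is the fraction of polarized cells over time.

**Rationale.** Distances could shrink over time simply because more beads end up inside cells. Jurkat cells can engulf these beads efficiently, so the endpoint will be measured on glass, which they cannot enclose.

**Preparation.** Chambers will receive 25 µg/ml anti-mouse IgG for an hour at 37°C. Cells will spend 20 minutes on ice with 1 µg/ml OKT3, then 5, 15 or 30 minutes in the chambers at 37°C. Warm 4% paraformaldehyde fixation will precede rabbit anti-tubulin and phalloidin staining.

**Endpoint.** Every cell in randomly chosen fields, at least 70 per time point, will be sectioned at 0.2 µm. A positive call requires a centered MTOC at the coated surface in both side views. Because spreading lowers the MTOC, we will also report its height relative to cell height.

**Bead data.** Existing distances describe proximity and may reflect engulfment. Uptake has been described only qualitatively in Jurkat cells, so we will count enclosed beads in membrane-labeled stacks at each time. Primary T cells would require that count too, with scoring restricted to external beads and glass substituted if uptake is common.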